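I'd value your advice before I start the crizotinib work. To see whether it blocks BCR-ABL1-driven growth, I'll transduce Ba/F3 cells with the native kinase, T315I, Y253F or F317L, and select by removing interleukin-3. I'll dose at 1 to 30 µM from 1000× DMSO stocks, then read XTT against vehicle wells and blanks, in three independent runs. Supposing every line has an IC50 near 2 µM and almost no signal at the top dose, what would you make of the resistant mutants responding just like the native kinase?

The tempting reading is that crizotinib inhibits ABL1 in a way that none of these mutations disturbs. It does have activity against ABL1, so that isn't absurd. But T315I changes the gatekeeper, Y253F the P-loop and F317L the hinge, and I'd be somewhat surprised if an ATP-site inhibitor were indifferent to all three. The other way to get four matching curves is to hit something that all four lines need, whichever kinase they carry.

Is that plausible at 2 µM? Very much so. Crizotinib inhibits cells driven by ALK or MET at roughly tens to a couple of hundred nanomolar. In the micromolar range it hits many other kinases and is toxic to plenty of cells that lack its main targets. Losing nearly all signal at 30 µM fits either explanation. Your vehicle wells account for the 0.1% DMSO, and three runs establish reproducibility, but every line in the design depends on BCR-ABL1. Nothing tells you what the drug does to a Ba/F3 cell that doesn't.

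So I'd add parental Ba/F3 cells grown with interleukin-3, and dose each transduced line with and without it. If the killing works through BCR-ABL1, interleukin-3 should rescue the cells and move the IC50 well upwards. If everything stays near 2 µM, you're measuring other toxicity. Imatinib would be a useful comparator, since it should show both that rescue and the resistance of T315I. I'd also extend the doses down to about 10 nM to define the top of the curve, and blot for phospho-CRKL or phospho-ABL1 after a few hours, before the cells start dying.

I would read the matching IC50s as most likely off-target toxicity. They wouldn't show that crizotinib overcomes resistance, or even that it stops growth through BCR-ABL1, unless the interleukin-3 controls proved clearly less sensitive.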